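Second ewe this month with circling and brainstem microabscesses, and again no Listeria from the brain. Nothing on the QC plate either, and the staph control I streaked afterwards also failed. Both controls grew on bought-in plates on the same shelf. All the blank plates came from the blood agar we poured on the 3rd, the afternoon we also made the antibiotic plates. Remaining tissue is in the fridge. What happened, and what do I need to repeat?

Antibiotic almost certainly got into the blood agar on the 3rd, through a mixed-up bottle, shared dispenser or mislabelling. Those negatives are invalid, and listeriosis remains likeliest, so tell the vet now and have the silage checked.

Withdraw the batch and repeat everything plated on it, including the first ewe if applicable. Homogenise pons and medulla, plate on bought-in blood agar with a control, and incubate at 35 to 37°C for 48 hours, alongside Listeria enrichment broth. Listeria survives refrigeration well. If cultures stay negative, use PCR or immunohistochemistry, or cold enrich at 4°C with weekly subcultures.

To confirm the fault, put a plug of suspect agar on a fresh staph lawn on a good plate and look for inhibition overnight. In future, pour plain agar first and QC before use.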